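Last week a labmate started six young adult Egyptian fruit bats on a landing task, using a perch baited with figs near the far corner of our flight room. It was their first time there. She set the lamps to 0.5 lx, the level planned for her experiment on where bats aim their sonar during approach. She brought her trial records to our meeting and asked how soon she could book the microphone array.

Trial records like hers reflect two processes: learning where the perch stands and reaching it once that is known. Faint light can permit the second while hindering the first, probably because these bats map a room with their eyes. Continuing as she is could cost around a hundred flights per bat with hardly any qualifying.

Our review therefore recommended restarting at about 28 lx. With the perch fixed and its position marked, the bats should find the figs on their own, while screened figs elsewhere make smell uninformative. She should then rotate release locations, pausing three minutes after landings, until each bat has two straight days at 80% success. Only then should she go back to 0.5 lx, rearrange nothing, and work up to the same benchmark. A bat that circles before landing still scores, although direct arrivals deserve their own column.

The booking should follow that second benchmark. Little is known about how quickly bats transfer, particularly at her light level, so her daily scores must set the date.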